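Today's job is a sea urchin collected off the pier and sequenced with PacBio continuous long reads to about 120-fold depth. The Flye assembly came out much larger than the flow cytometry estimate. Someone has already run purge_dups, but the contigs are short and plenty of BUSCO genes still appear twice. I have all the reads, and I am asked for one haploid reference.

Divergent alleles probably forked the graph, and purging again cannot repair those breaks. I will align the reads to the whole draft, drop those assigned to flagged haplotigs (redundant allelic contigs), and assemble everything else afresh. Half my depth should suffice. I will repeat, resetting the purging cutoffs each time, until nothing is flagged. Then I will pick whichever round best balances N50 and BUSCO duplication without losing completeness, even an early one. The evidence is thin and comes from Nanopore data, so I will check my gain against the once-purged draft.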